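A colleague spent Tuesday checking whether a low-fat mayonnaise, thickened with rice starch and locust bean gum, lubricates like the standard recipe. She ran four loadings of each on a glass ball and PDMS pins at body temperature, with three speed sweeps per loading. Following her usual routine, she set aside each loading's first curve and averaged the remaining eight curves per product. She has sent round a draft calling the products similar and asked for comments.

The draft cannot support that conclusion yet, because it compares only mayonnaise that has already been worked. Friction can drop more between sweeps in a starch-and-gum recipe than in a full-fat one, so an initial gap may almost close by the second sweep. The omitted curves are her only record of the nearly intact products.

She should restore them and, at each speed, average the four loadings separately for each sweep number. Three plots, each showing both products with standard deviations, will reveal whether they start alike or only become alike.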